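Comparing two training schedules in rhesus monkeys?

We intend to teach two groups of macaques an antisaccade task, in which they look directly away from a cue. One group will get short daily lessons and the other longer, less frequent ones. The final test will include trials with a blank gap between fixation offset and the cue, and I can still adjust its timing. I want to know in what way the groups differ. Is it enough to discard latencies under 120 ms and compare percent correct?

No. Keep those fast trials and plot accuracy against the time the monkey had to see the cue. In macaque gap tasks, the earliest saccades are guesses. Those launched about 100 ms after the cue are drawn toward it, so accuracy goes below chance, and it then rises quickly to a plateau. One percentage blends that capture with plateau errors and response timing, so a group can lose just by going sooner. Your cutoff would discard much of the dip while leaving the climb in the average.

1. Hold fixation for 1,000 ms, then turn the spot off as the go signal. Show the cue for 100 ms at an unpredictable location after a gap of 100 ms, or occasionally 200 ms. Mix in no-gap trials, which rarely produce early responses by themselves.
2. Calculate processing time as saccade onset minus cue onset. Pilot until it covers 0–300 ms, and plan on several thousand trials per monkey.
3. Score the first saccade as correct if it is within 45° of the goal and as an error if it is within 45° of the cue. Report other directions separately.
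4. Plot correct / (correct + errors) against processing time, with sliding bins of 40 ms for individuals or 20 ms for pooled data. Different labs have obtained different results, so confirm the shape and timing here.
5. Fit the maximum of two sigmoids, one falling from 0.5 and the other rising.
6. Compare the depth of the dip, the time to 75% correct and the plateau height. Resample trials with replacement and refit to get confidence intervals. This shows which features differ, though it won't tell you why.

Then act on the plot. If almost every response is on the plateau, use the average, and add gap trials if you need to see capture. If accuracy is still rising at your longest times, the first thing to try is a longer deadline with sampling beyond 300 ms. Whenever there is a dip or climb, compare the curves and count lapses only on each group's own plateau.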